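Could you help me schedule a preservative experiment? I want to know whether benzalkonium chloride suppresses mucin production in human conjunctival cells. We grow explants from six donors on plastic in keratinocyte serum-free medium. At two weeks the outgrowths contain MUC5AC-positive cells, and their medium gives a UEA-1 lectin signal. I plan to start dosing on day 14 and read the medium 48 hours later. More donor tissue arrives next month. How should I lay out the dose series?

A dose curve run now could make the preservative look harmless because the controls have already stopped making MUC5AC. Staining and release can outlast the transcript and nearly all full-size protein, possibly through leftover stores. Establish a usable dosing window first.

1. Freeze RNA and protein from each new donor's dispase-isolated epithelium on arrival. This baseline matters most, since much of the loss comes within a week.
2. Harvest untreated outgrowths, without explants, on days 7, 14 and your day-16 endpoint.
3. Measure MUC5AC by RT-qPCR against several stable reference genes, and blot for the smear around 500 kDa and above.
4. Assay lysate and medium separately with UEA-1, using equal collection intervals and dividing by cell protein. The lectin also binds other glycoproteins.

Dose only where transcript stays quantifiable, the smear stays clear and all four measures hold steady, with day 0 as your reference. There are no validated cutoffs, so judge declines against sister-well variation. Expect your present conditions to fail. Once a condition passes, run vehicle and log-spaced doses within each donor, alongside a viability assay.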